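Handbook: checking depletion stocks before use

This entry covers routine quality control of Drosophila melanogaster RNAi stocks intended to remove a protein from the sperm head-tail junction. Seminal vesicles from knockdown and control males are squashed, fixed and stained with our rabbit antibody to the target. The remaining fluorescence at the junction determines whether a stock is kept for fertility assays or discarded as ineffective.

1. Detect with an anti-rabbit conjugate made from alpaca VHH or chicken IgY. Most goat and donkey IgG secondaries mark this junction in mature sperm even without primary, so a successful knockdown could be thrown away as a failure.
2. Incubate blocked squashes with the conjugate overnight at 4 °C. To clear unbound reagent, wash for five minutes three times in PBS plus 0.1% Triton X-100, then three times in PBS. Add DNA stain and mount.
3. Qualify each conjugate by itself on mature sperm, keeping incubation and exposure unchanged, and adopt a dilution that leaves the junction invisible. Experience with VHH and IgY here is limited, and younger germ cells can pass a reagent that mature sperm would fail.
4. Substitute matched nonimmune rabbit IgG for the primary on one slide, because the primary might bind nonspecifically as well.
5. Before rejecting a stock, verify residual signal against target-null sperm or a fluorescently tagged target. Overlap with Poc1B-GFP is insufficient, since stray IgG partly overlaps the centriole too.
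6. Keep your normal secondaries for other tissues and species, where this problem gives no reason to change.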